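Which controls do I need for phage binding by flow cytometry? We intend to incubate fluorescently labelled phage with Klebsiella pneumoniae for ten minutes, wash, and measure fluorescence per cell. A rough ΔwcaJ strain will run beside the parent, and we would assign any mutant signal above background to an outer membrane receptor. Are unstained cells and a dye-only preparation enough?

Add a mutant in another capsule gene, and read both at 10 and 60 minutes. In titre-based assays, rough K7 ΔwcaJ cells capture most GH-K3 phage within an hour, while a lookalike mutant captures very little. Those ΔwcaJ cells also retain large polysaccharide, so roughness cannot rule out capsule.

Results aren't uniform across labs, and cytometry is a different readout, so start with this design and check it against free-phage titres. Examine each binder's polysaccharide on an alcian blue gel beside the parent's. Assign another receptor only when chemically capsule-free cells still light up.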